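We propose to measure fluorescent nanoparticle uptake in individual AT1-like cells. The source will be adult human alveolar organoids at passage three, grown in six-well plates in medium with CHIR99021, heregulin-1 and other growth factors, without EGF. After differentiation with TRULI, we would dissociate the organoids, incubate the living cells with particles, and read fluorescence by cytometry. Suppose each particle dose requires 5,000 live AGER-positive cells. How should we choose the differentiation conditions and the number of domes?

A cell enters this dataset only if it grows, acquires AGER and leaves its organoid alive and single. The usable yield per dome is therefore Y = N × f × r, where N is the number of cells in the dome, f is the AGER-positive fraction, and r is the fraction of those recovered as live singlets.

The customary recipe adds the inhibitor while withdrawing CHIR99021 and growth factors. It induces markers strongly, but withdrawal reduces N, and the organoids become vacuolated. Since TRULI also induces AGER in complete medium, you can have AGER-positive cells without sacrificing growth. It follows that you should expand for 10 days and then add TRULI to complete medium for 7 days, feeding every 2–4 days. Try 10 µM, keeping that dose only if a spare dome stains well for AGER.

Next consider r. Treated organoids are compact in both media. If their resistance to digestion comes from LATS inhibition or the AT1-like state, retaining the factors will leave that obstacle in place. One approach is about 1 mL of TrypLE per well at 37 °C, with pipetting and inspection every 4 minutes for up to 30 minutes. When most cells are single, add 10 mL of cold wash medium and spin at 400 × g for 5 minutes.

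A larger N does not settle the product, so measure Y directly. Record viability and live AGER-positive singlets per dome, including a few withdrawal-treated domes for comparison. Stain intact domes too. If digestion selectively destroys AGER-positive cells, their share will be lower in the suspension.

Finally, f includes transitional cells. Complete medium gives AGER-positive cells alongside SFTPC-positive ones, and most recovered cells lie between type 2 and type 1, so label the uptake data accordingly.

Use complete medium plus TRULI unless the pilot counts favour withdrawal, and prepare at least 5,000/Y domes per dose, with spares for handling losses.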